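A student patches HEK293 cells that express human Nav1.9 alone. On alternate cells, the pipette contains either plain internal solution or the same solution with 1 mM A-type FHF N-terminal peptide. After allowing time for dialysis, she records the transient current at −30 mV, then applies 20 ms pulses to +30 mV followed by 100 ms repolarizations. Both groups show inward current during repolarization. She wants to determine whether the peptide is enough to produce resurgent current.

1. What would a quick reading of each sweep's maximum get wrong?

It could assign resurgence to peptide-free cells and obscure the peptide's effect. Nav1.9 by itself generates an inward current that climbs for tens of milliseconds and stays on. Its voltage dependence suggests window current. True resurgence in this channel is much quicker, topping out about 2 ms after the voltage drops.

2. Could she fix this by subtracting the current at 100 ms?

No. Most of that current had yet to develop when resurgence peaked, so subtracting it would shrink or erase a real response. She should list it as a separate measurement and confirm that it persists through a 1 s step.

3. Which calculation answers her question?

She should scale and superimpose both groups' traces, looking for an early hump unique to peptide-filled cells. She then chooses one time span, beginning when peptide-free tails have nearly gone (4 ms, or sooner if possible) and ending before the climb. The largest leak-subtracted inward current within it, divided by the transient peak and multiplied by 100, is the value to compare.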